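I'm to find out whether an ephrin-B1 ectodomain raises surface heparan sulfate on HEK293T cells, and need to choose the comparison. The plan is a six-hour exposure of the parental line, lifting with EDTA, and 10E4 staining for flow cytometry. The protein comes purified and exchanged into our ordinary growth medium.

Trypsin would clip the proteoglycans, but EDTA spares me that worry.

I'd normally compare against vehicle, which means trusting a treatment common to both arms to cancel. That can fail when the shared treatment lowers the signal and the test agent opposes the fall. Transfection with polyethylenimine (PEI) is such a case: it depletes surface heparan sulfate, so a protective protein can seem to add some, even at matched doses.

But protection needs a loss to protect against. Nothing is being transfected here, and my vehicle is the medium the cells already live in, so the vehicle wells represent resting cells.

I'll add equal volumes of medium with and without protein, harvest together at six hours, and compare background-subtracted median fluorescence across independent experiments.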